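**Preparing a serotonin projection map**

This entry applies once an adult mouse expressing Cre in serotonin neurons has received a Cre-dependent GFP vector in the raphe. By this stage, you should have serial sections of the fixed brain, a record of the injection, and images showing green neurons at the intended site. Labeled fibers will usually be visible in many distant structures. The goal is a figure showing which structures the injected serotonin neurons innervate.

1. **Set aside sections from the source and every target.** You will need to identify axons in each field. Cre-dependent vectors, FLEX included, can leak into other neurons, and mostly serotonergic cell bodies do not guarantee that a given fiber is serotonergic.
2. **Label GFP, serotonin transporter (SERT) and serotonin together.** The latter two establish identity independently of the virus. Use chicken anti-GFP at 1:1,000 with goat anti-SERT and rabbit anti-serotonin, each at 1:5,000, in PBS containing 0.2% gelatin and 0.25% Triton. After 48 hours at 4°C, apply distinguishable donkey secondaries at 1:200 for two hours at room temperature. Titrate to resolve thin axons.
3. **Survey adjacent sections with GFP nickel-DAB staining.** Its sensitivity exposes faint candidates. Select tortuous, varicose fibers, because smooth, straight ones indicate passage.
4. **Verify the axons in every candidate field.** This is the decisive step. In confocal stacks taken at 63×/1.4 and one Airy unit, require either marker to accompany the GFP fiber across successive planes. A single point of overlap can be accidental.
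5. **Draw only verified fields.** Converging stray axons could otherwise pass for a target. Record specificity as double-labeled axon length over total GFP axon length, by region and animal.
6. **Log GFP-only fibers as unconfirmed.** True serotonin axons may stain poorly, so judge the stain from GFP-negative serotonin neighbors at equal depth. Look for leak in matching fields from injected Cre-negative mice.
7. **Outline the source from labeled somata.** Virus travels well beyond marker beads.

Expect anywhere from about one percent to a tenth of ascending labeled axons to be non-serotonergic. The evidence comes chiefly from lox-stop-lox vectors, so rely on step 5 for your own stock. Do not use SERT as proof of identity in pups under about two weeks old, when other neurons also express it.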